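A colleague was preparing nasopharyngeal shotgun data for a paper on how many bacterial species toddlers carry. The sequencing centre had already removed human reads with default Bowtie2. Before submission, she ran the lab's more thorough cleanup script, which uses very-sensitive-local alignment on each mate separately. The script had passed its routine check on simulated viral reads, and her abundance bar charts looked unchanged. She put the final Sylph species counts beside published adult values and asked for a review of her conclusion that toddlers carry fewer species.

The conclusion is not yet supported, because the cleanup script could produce the entire gap. Those settings can reduce nasal Sylph richness to roughly a third, even after an earlier default pass. Her checks would miss this. Viral read retention does not test the detection of scarce bacteria, and bar charts mainly display abundant species, which survive.

She should return to the centre's files and make two versions against T2T-CHM13, one with default end-to-end alignment and one with the script's settings, dropping a pair whenever either mate aligns. After identical profiling, 1 − (sensitive count / default count) gives each child's fractional loss.

Next, she must reprocess the adult reads to match and report the age comparison under both filters. If those reads were stringently filtered before release, only a matched stringent comparison is possible.

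She should not assume the larger counts are true. For lost species that matter, she can align the discarded reads to bacterial and human genomes. Full-length matches across the bacterial genome suggest real loss, while better human matches suggest false calls.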